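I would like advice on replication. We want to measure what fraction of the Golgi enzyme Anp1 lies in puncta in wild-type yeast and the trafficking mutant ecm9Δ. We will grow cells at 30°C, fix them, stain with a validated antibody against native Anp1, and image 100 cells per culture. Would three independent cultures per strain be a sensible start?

Following a labelled enzyme in a compromised strain does make me pause, because an attachment can obstruct its carrier. Even a small tag can silence a light-driven ion pump, possibly by hindering its action or delivery. An Anp1-3×mCherry fusion is hard to obtain in ecm9Δ, probably because the mutant cannot spare any enzyme activity.

That requires a label on the protein while the cell is alive, however. Your antibody arrives after fixation, so it cannot select for odd survivors. Any loss of Anp1 from the Golgi is simply what you set out to measure.

Go ahead with Anp1 and three cultures per strain, grown on separate days. Stain and image each pair together with identical settings. Average the punctate fraction within each culture, and use those culture means as your replicates.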